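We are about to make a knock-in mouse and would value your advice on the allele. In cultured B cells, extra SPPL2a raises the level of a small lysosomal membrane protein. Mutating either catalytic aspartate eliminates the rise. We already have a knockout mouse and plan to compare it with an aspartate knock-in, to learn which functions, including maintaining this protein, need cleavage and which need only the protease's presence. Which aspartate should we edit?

Hold off on either, because neither allele is sure to separate those functions. The catalytic aspartates can also be needed to bind and shield a partner that is never cut. Your knock-in could then resemble the knockout through lost binding, and you would wrongly credit cleavage. Choose the allele in cells first.

Start by screening PAL-motif substitutions, which preserve both aspartates. You want normal expression, normal delivery to lysosomes and no detectable processing of the CD74 N-terminal fragment.

Next, express your target with vector, wild type, each aspartate mutant, the selected PAL mutant and a cleavage-competent control altered close to an aspartate. Run the CD74 assay on the whole panel. Using normalized target levels, calculate R = (mutant − vector)/(wild type − vector), and judge retention from its interval across replicates. Merely failing to differ from wild type is insufficient.

In parallel, co-immunoprecipitate protease and target, adjusting for the amount of target recovered. A related protease in the same compartment provides the specificity control.

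Then choose. Any inactive mutant with R near one shows that the rise does not need cleavage. If the PAL mutant retains it while both aspartate mutants lose the rise and the interaction, protective active-site binding is likely, and the PAL allele is your candidate. If every inactive mutant binds but loses the rise, proteolysis is favored, and either aspartate allele is reasonable for this target. If all lose both, you have no separating allele yet and should try more substitutions.

Before ordering animals, measure target mRNA and ideally half-life. Test occupancy by asking whether the target inhibits substrate cleavage by SPPL2a but not by its relative. Check endogenous target protein and mRNA in your existing knockout, too.

This separation of functions rests on one other protease-partner pair, with mutants tested by overexpression, so confirm both binding and loss of cleavage in edited cells before breeding.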